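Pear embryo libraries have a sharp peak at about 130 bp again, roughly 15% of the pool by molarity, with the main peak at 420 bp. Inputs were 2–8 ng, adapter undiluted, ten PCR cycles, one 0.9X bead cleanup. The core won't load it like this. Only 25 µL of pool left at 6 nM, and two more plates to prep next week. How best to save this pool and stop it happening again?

That peak is almost certainly adapter dimer. Bring the pool to 50 µL with 10 mM Tris, add 40 µL of beads (0.8X), wash twice with fresh 80% ethanol and elute in 15 µL without overdrying. At 60–80% library recovery, expect roughly 5–7 nM. Keep the supernatant until you have rechecked the trace.

Ask the core for its dimer limit and minimum input. If needed, clean again, adding three or four PCR cycles and a final cleanup only if you run short.

The likely cause is excess adapter for 2–8 ng. Next week, dilute it according to your kit's table, typically around tenfold, and add it separately from the ligation mix. Clean up both after ligation and after PCR, using 0.8X. Try a few 2 ng samples before committing both plates.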